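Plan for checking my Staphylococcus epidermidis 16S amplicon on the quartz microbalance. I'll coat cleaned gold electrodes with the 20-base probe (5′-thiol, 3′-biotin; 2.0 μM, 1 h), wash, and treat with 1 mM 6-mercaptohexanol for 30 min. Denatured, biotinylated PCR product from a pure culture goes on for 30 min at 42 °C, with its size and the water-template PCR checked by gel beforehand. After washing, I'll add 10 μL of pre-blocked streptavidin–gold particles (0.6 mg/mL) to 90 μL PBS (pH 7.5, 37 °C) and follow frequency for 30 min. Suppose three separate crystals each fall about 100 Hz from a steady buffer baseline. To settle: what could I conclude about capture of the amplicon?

I need to trace what the streptavidin can bind on this surface. The intended partner is biotin on the captured amplicon, but my probe also carries biotin. With its 5′ thiol anchored to the gold and mercaptohexanol helping it stand upright, its 3′ biotin points into solution, whether or not anything has hybridized.

Is there enough to matter? A typical probe layer holds roughly 10^12 to 10^13 molecules per square centimetre, while particles 10 to 20 nm across would cover that area at a few times 10^11 to 10^12. The probe alone therefore offers enough biotin to bind a full layer. Captured amplicon would add little binding capacity and might even obstruct access.

I also wonder about particles sticking directly to the electrode. With a mercaptohexanol layer and pre-blocked particles, I would expect that to be small beside 100 Hz, and neither treatment prevents specific binding to the probe's biotin. The gel shows that the PCR worked, but it says nothing about capture.

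So I could conclude nothing about amplicon capture from these drops. They would show that particles bind reproducibly to a biotin-bearing surface, and I would expect a similar fall with no amplicon at all. I should reorder the probe with the 5′ thiol and no biotin, leaving the label only on the PCR product, on the strand complementary to the probe. Then I would run the water-template reaction and an unrelated biotinylated amplicon on their own crystals. A drop clearly exceeding both would support sequence-specific capture.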